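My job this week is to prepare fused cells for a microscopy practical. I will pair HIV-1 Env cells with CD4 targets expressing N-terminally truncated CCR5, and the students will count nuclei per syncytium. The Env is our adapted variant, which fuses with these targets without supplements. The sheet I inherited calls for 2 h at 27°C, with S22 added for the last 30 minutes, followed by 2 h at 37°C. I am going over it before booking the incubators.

Truncated CCR5 with S22 added late is a combination I should think about. With an Env that depends on the peptide, that timing can throw away a severalfold gain, leaving about as much fusion as no hold would. In that case I would put in 200 μM S22 as the cells met and keep it there for the full 2 h at 27°C before warming.

Which Env do I have, though? It is the adapted one, and it already uses the shortened receptor unaided. S22 helps it only modestly, whether the peptide goes in early, goes in late, or is used in a direct 37°C coculture. There is no large rescue here for me to lose.

The students just need clear syncytia to count, and this Env can supply those by itself. I will treat all the dishes alike and include one with Env-negative cells, so they can see what unfused cultures look like.

I am booking both incubators and following the sheet as written, with S22 in the last half hour.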